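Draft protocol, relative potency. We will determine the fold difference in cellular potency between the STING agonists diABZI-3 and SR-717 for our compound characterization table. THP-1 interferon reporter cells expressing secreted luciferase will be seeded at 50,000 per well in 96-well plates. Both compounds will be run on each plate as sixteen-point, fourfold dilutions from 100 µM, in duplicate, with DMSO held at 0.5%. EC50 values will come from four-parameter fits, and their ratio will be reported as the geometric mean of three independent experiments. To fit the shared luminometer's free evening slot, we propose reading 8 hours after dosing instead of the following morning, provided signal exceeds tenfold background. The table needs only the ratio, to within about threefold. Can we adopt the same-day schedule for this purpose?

The schedule change is harmless if reading early shifts both EC50 values by a similar factor, so the issue is whether anything between dosing and readout treats the compounds differently.

The dilution series reaches about 0.1 pM and should bracket both curves. DMSO is constant and the compounds share plates. Precipitation at the top or adsorption to plastic at the bottom could distort the doses, but would affect either schedule.

Each compound must then enter the cells and accumulate on STING. Here they differ. SR-717 is a small carboxylate that typically acts at micromolar concentrations, where binding to cellular sites takes up little of the incoming drug. diABZI-3 is a much larger, tight-binding molecule that typically acts at nanomolar concentrations or below. At such low levels, delivery and binding can take hours, particularly if some drug is diverted into membranes or acidic compartments. Its apparent potency could therefore keep increasing after that of SR-717 has settled. Rapid signaling at saturating doses does not exclude this, because the EC50 depends on wells receiving far less.

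After activation, both compounds share the same transcription, secretion and STING degradation steps, so those delays should largely cancel. However, secreted luciferase accumulates, and its production lag uses up part of an 8 hour window. A few hours of extra delay for one compound could remove much of its early signal while barely affecting the overnight total. The tenfold background criterion would miss this, since the highest doses could satisfy it while the midpoint was still moving. Three experiments would simply reproduce any such bias.

A shift beyond threefold is a credible risk rather than an expected result, but there is good reason not to assume cancellation, and a secreted reporter makes checking cheap. Keep the following morning as the reporting time for now, and in the first experiment also read a small supernatant aliquot from the same wells at 8 hours. Adopt the evening slot only if the two ratios agree within about twofold.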